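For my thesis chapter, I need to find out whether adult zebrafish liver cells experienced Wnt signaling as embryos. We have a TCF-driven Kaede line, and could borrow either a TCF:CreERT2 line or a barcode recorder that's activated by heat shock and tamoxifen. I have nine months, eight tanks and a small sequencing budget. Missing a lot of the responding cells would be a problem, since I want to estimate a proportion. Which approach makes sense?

Borrow the TCF:CreERT2 line and cross it to a permanent loxP reporter that stays active in adult liver. Kaede dilutes out long before adulthood, and the barcode recorder, as described, isn't Wnt dependent.

Cross now, and treat embryos with 5 to 10 µM 4-hydroxytamoxifen in the dark for about 24 hours spanning your window. Raise two treated clutches plus vehicle controls for leak across six tanks. At three to four months, count labeled cells in sections from about eight fish per group, using a hepatocyte marker.

Incomplete recombination will make your proportion a lower bound, so first compare embryonic labeling with TCF:Kaede at two or three doses. If it misses many cells, lengthen the exposure before raising fish. Also check that Cre mRNA injected siblings have fully labeled adult livers.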